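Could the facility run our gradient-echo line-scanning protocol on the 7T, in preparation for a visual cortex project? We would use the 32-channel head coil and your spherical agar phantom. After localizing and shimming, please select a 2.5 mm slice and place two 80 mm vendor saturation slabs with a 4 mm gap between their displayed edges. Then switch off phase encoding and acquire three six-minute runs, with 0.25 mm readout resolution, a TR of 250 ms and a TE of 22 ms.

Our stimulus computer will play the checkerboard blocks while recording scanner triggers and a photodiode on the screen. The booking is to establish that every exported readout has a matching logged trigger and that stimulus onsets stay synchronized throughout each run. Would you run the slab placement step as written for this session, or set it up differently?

The displayed edge of a saturation slab is a simplification. Real pulses have transition bands that widen with slab thickness, and if the transition were a tenth of an 80 mm slab, it would span 8 mm, twice the proposed gap. The two slabs could therefore suppress much of the intended line. Uneven transmit fields at 7T may also leave outside signal incompletely saturated, and with phase encoding off, that signal collapses into the same profile. The result could be a weak line with poorly defined origins.

Would any of that affect what this booking must establish? Triggers come from the sequence timing, readouts are recorded whatever signal they contain, and the photodiode watches the screen. None depends on the saturation profile, and agar has no visual response to lose. Even a badly attenuated line would give the same counts and timestamps.

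The slabs could affect timing through RF power, if two saturation pulses per repetition forced a longer TR. However, eight such pulses per second is a modest duty cycle, and the scanner checks predicted power before starting, so a conflict should be apparent at setup. Keeping the slabs in also means the test exercises the sequence with its intended pulse timing.

The more relevant failures are ones the design already exposes. Six minutes at 250 ms should yield 1,440 readouts, so triggers sent only once per nominal image, or during unexported dummy scans, would produce a count mismatch. A clock discrepancy of 50 parts per million would accumulate to 18 ms per run, about one frame at 60 Hz, and would show in the photodiode onsets relative to the triggers. Three runs also test whether the starting offset is reproducible.

The slab placement should be run as written. There is little doubt that it is adequate for checking synchronization, and optimizing it would spend scanner time without changing that answer. A pass will validate the timing chain, while the line's spatial selectivity remains a separate question for the cortex project.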